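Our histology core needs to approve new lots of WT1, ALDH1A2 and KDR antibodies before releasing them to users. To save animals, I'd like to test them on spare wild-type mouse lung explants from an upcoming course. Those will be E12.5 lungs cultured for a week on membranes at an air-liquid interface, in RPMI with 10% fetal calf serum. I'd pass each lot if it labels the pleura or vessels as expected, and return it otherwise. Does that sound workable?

That test could make you return good antibodies. These three markers fail to show their in vivo patterns in normal lungs cultured that way. The finding is descriptive and has not been put into numbers, but it is reason enough to avoid explants as your positive control.

Test the lots on uncultured E14.5 lungs, where all three normally work. Look for WT1 and ALDH1A2 along the pleural lining and KDR in endothelium. If those sections fail, troubleshoot the staining, using the old lot for comparison.

Users who want to stain explants need a further check. Process several independent control explants identically to the E14.5 lungs and to uncultured lungs from around birth, which roughly match their total age. Stain them together and score blind. If the older lungs share the explants' altered pattern, suspect age. Include EMCN, which remains close to its in vivo endothelial pattern in these cultures.

Approve the lots on uncultured tissue, and recommend a marker for explants only if it also labels the expected structure there. Direct users to uncultured lungs for mesothelium if control explants offer no reliable way to identify it.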